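# Sonication reduces pelleted COX2 after LONP1 depletion, while CLPX and TID1 stay insoluble

To test whether a mitochondrial protein aggregates, it is natural to extract gently, avoid sonication and read the pellet as aggregate. In LONP1-depleted human cells, the membrane protein COX2 does pellet after extraction with 1.5% dodecyl maltoside or 0.5% Triton X-100. Yet sonicating before the spin reduces pelleted COX2 in either detergent, and little pellets from lysates sonicated in 1% NP-40. The matrix proteins CLPX and TID1 behave differently. They shift into the pellet after LONP1 depletion and are just as insoluble in sonicated NP-40 as in either unsonicated detergent.

Pelleted COX2 may be in a different physical state from these matrix aggregates, but that isn't established. Sonication could be finishing an incomplete membrane extraction, or breaking real aggregates into fragments too small to pellet.

When looking for strongly insoluble protein, sonicate before the spin.

1. Extract control and perturbed cells on ice, for 30 minutes in 1.5% dodecyl maltoside or 15 minutes in 0.5% Triton X-100 with 300 mM NaCl and 50 mM Tris, pH 7.5. Set aside an unsonicated portion of each.
2. Sonicate the rest in the detergent, using eight 5-second pulses on ice.
3. Spin all portions at 4°C, using 20,000 × g for 20 minutes (dodecyl maltoside) or 14,000 rpm for 15 minutes (Triton X-100). Keep the supernatants.
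4. Wash the pellets twice with PBS. Dissolve each for an hour in its original lysate volume of 8 M urea with 1% SDS.
5. Blot equal volumes and calculate the insoluble share as pellet/(pellet + supernatant). Report total abundance separately, because COX2 levels also fall after LONP1 depletion.

Check that a known aggregating protein, such as CLPX after LONP1 depletion, stays in the sonicated pellet, and first try lower power if it does not. If sonication releases only your target, test the supernatant by ultracentrifugation or native gel before calling the protein unaggregated.

The membrane proteins COX1, COX4 and AFG3L2 also barely pellet from sonicated NP-40 lysates, but don't assume that they match COX2 without sonication. The effect isn't established for isolated mitochondria, tissues or other perturbations. Start with sonication there too, and don't assume that a gentle extract gives a trustworthy pellet. Gentle extraction remains right for studying native complexes or weak assemblies.

Call a protein strongly insoluble, consistent with aggregation, only when its excess pellet over control cells survives sonication. If sonication releases it, report it as detergent-insoluble but sonication-sensitive.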